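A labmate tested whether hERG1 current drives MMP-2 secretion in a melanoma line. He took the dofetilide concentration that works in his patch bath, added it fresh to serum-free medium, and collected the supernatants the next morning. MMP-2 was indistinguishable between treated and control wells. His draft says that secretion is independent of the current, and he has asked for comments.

A blocker's potency in saline need not survive in culture medium, where much of it can vanish within minutes despite fresh addition and no serum. Whether dofetilide does this here is untested, so the draft should say "inconclusive". He should incubate his dose, and others up to several tens of times higher, in that medium for 15 minutes and overnight with cells. He should then measure the fraction of tail current each removes under voltage clamp, alongside saline solutions and drug-free medium. Only unchanged MMP-2 at a dose still blocking strongly by morning would support his claim.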